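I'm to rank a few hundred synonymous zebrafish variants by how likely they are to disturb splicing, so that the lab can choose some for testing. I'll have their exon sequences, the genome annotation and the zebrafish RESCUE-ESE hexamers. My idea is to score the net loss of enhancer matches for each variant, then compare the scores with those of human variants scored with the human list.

A quick ranking could put variants on top just for breaking C-rich motifs of uncertain function, and make fish look different from humans for the same reason. Most zebrafish hexamers are C-rich and A-poor. The list favours amino acids that zebrafish exon ends avoid, though the ends themselves behave much like mammalian ones.

So I'll look at my list before my variants. I'll count A and C in the hexamers shared with human and in the rest. From halved internal exons, I'll get each amino acid's rank correlation of usage with distance over codons 2 to 34, treating the sixfold ones as two blocks. Then I'll correlate those trends with each group's overrepresentation in the hexamers, relative to random sets at genomic codon frequencies. Agreement would be clearly negative.

Without that agreement, I'll score everything twice, with the zebrafish list and, as a first alternative, the human one. I can't assume that either predicts zebrafish splicing better. I'll hand over both rankings, flag variants that move substantially, and mark any fish–human difference that shifts with the list as unresolved.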